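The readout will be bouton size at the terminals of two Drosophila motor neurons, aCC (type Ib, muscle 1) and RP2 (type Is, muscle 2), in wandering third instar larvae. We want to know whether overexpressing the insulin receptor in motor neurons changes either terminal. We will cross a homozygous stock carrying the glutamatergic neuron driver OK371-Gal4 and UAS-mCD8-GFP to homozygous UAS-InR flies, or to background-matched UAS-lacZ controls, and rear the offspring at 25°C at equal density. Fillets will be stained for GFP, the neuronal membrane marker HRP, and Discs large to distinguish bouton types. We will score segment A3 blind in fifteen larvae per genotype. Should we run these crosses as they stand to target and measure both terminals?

Let's start with whether the driver reaches both cells. OK371 expresses in glutamatergic neurons, which include aCC and RP2, and it is active through larval life. With homozygous parents, every larva gets one copy each of the driver, the reporter and the test transgene. It also reaches other motor neurons and some central neurons, so an effect needn't be cell-autonomous, but that broad overexpression fits the question we're asking.

That breadth does mean GFP won't identify either terminal. Muscle 2 has its own Ib input alongside RP2, and RP2 also branches onto other dorsal muscles, including muscle 1. Still, Discs large is strong around Ib boutons and weak around Is, so muscle position plus staining should pick out both. Could the receptor blur that distinction? It might change bouton size, but we aren't classifying by size alone. Discs large mainly marks the muscle side, where the driver isn't expressed, and each branch can be traced with HRP and compared with its neighbour.

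Then there's what the supposedly passive parts do. Membrane GFP could affect morphology a little, but both groups carry the same dose. A second UAS construct could compete for Gal4, but lacZ matches that. If the receptor alters GFP brightness, HRP still gives us an independent outline.

Insulin signalling also controls growth, so I wonder about larger larvae simply having larger terminals. But we aren't driving the receptor in muscle or fat body, and stage, density, temperature and segment are matched. Any remaining indirect effect would still be a consequence of the manipulation. Fifteen larvae scored blind is reasonable for detecting a substantial change, with the larva as the replicate.

I expect these crosses to target both terminals and let us measure them, so I'd run them as they stand.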